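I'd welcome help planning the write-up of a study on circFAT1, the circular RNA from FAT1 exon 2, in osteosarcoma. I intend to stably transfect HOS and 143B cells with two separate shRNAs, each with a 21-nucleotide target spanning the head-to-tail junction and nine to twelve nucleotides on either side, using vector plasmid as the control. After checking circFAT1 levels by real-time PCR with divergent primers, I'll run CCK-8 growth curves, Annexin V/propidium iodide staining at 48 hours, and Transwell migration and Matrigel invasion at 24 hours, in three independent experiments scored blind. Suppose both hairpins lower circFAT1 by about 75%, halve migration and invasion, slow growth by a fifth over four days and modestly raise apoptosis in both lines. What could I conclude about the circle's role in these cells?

If your conclusion turned out to be wrong despite good controls, the first place I would look is linear FAT1. Divergent primers cannot see it, each half of your target occurs in it, and FAT1 itself affects adhesion and migration. However, efficient Argonaute cleavage needs pairing through the centre of the guide and several bases beyond. Your hairpins offer the linear message only nine to twelve contiguous matches, so substantial cleavage is unlikely unless the neighbouring exon happens to continue the match. Seed-type repression remains possible, but a single site outside the 3' untranslated region is usually weak. A sequence check and PCR across a linear exon boundary would document this easily.

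I would next consider unrelated targets, which an empty vector cannot reveal. Your hairpins necessarily overlap, making them less independent than two placed far apart. Even so, a shift of one to three nucleotides changes the seed and much of its target set. Matching effects from both hairpins in two lines make this a less likely explanation than loss of the circle.

Finally, fewer surviving cells could masquerade as reduced movement. A 20% deficit accumulated over four days amounts to roughly 5% over a 24-hour assay. With equal numbers of viable cells seeded, that and a modest rise in apoptosis fall well short of explaining a halving.

You could reasonably conclude that circFAT1 supports migration and invasion in HOS and 143B cells, with a smaller contribution to growth and survival in culture. The slower growth may partly reflect the extra apoptosis, and because invasion and migration fall equally, you have not shown a separate effect on matrix degradation. Rescue with a hairpin-resistant circle would strengthen the attribution, while claims about molecular mechanism or metastasis would need further experiments.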